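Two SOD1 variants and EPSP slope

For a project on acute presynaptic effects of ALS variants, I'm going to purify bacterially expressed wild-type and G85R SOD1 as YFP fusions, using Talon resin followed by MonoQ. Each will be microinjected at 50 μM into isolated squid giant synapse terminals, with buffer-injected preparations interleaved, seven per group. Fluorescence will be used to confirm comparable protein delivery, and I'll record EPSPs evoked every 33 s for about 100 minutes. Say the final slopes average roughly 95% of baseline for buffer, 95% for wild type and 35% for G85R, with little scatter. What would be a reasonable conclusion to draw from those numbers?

The buffer group shows that injection and 100 minutes of recording cost only about 5% of the EPSP slope, so mechanical damage and rundown cannot explain a fall to 35%. Stimulating once every 33 s is also too infrequent to cause much depression by itself.

With bacterially expressed protein, it is natural to wonder whether something carried through the purification is harming the terminal. For that to explain the result, a potent contaminant would have to survive both metal-affinity and anion-exchange chromatography and do so selectively in the mutant preparation. Wild type comes from the same host through the same columns and is indistinguishable from buffer, which makes general bacterial carryover an unlikely cause. It also shows that the YFP tag and this protein load are tolerated, while comparable fluorescence argues against simply having delivered more mutant.

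The remaining difference is 60 percentage points, which is large and convincing with seven preparations per group and little scatter. Because the protein is placed inside the presynaptic terminal, that is the likely site of action, although EPSP slope alone does not distinguish among effects on the action potential, calcium entry and vesicle supply or release.

It is reasonable to conclude that presynaptic G85R SOD1-YFP acutely inhibits transmission at the squid giant synapse, lowering EPSP slope by about 63% relative to either control, while a comparable dose of wild-type SOD1-YFP has no detectable effect.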